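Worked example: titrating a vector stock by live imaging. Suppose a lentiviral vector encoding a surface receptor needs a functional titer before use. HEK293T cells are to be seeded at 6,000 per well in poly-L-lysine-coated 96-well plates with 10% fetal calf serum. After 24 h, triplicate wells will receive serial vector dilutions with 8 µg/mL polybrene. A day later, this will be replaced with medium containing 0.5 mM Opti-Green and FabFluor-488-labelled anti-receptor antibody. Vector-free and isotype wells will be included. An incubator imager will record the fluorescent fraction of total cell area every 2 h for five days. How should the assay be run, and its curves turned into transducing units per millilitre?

The labelled antibody lights up cells displaying the receptor, while Opti-Green suppresses background from the medium. Fluorescent area fraction therefore approximates the fraction of cells transduced, which division roughly preserves because integrated vector is inherited.

Run the assay as planned, counting spare wells when vector is added. Set the threshold from the vector-free and isotype wells, and read each curve at its plateau, typically around three days after transduction, before overgrowth. Choose dilutions giving a background-corrected fraction, f, of roughly 0.05–0.3.

Titer equals cells at transduction × −ln(1 − f) ÷ millilitres of stock added. For example, 12,000 cells, f = 0.20 and 0.1 µL give about 2.7 × 10⁷ transducing units/mL. Average the dilutions that scale proportionally.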